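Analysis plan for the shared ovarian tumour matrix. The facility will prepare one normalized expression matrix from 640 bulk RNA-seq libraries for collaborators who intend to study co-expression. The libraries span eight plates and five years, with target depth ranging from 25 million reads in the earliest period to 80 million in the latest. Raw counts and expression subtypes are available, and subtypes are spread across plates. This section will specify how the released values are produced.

The matrix will be corrected by RUV-III with pseudo-replicates. FPKM and upper-quartile scaling leave trends in the many genes whose counts are not proportional to library size. In pooled tumour cohorts like this, scaled values both invent and obscure correlations, and an unremarkable PCA plot offers no assurance.

Log raw counts will be averaged by subtype within each plate holding at least three such tumours. Averages of the same subtype will serve as cross-plate replicates. Control genes will be chosen to reflect technical variation with little biology, and the number of factors will be set to lower library-size dependence while preserving known subtype differences.

We will then compute each gene's Spearman correlation with raw library size and compare the spread with those from repeated shuffles of library size. A spread wider than nearly all shuffles will prompt us to revisit the fit.

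Is this certain to work? Collaborators can count on RUV-III to outperform both scalings in such cohorts, with less depth dependence and better agreement with microarrays. Passing the shuffle screen does not exclude chemistry or purity artefacts, however, and this configuration retains purity variation. We will release the corrected matrix as the default, with that retention documented.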